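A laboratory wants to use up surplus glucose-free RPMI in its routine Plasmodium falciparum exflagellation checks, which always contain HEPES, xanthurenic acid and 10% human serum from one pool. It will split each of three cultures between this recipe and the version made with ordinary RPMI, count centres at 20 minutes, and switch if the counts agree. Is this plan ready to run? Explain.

**Model answer**

Differences in culture maturity are the obvious concern, but each culture serves as its own control.

More interestingly, an ingredient is being dropped while a supplement containing it remains, which can disguise a requirement. Protein digests do this in bacterial assays by delivering iron to controls given no iron carrier. Here, serum provides about 500 µM glucose, enough for full exflagellation. A test of glucose dependence would need 0.1% serum, giving about 5 µM against a half-maximal 100 µM while avoiding the erratic counts of serum-free medium.

However, the laboratory asks only whether two complete recipes perform alike. The same serum will be present in every future check, so its glucose properly belongs in the comparison. Run the plan unchanged at 10% serum, and switch if the counts agree.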